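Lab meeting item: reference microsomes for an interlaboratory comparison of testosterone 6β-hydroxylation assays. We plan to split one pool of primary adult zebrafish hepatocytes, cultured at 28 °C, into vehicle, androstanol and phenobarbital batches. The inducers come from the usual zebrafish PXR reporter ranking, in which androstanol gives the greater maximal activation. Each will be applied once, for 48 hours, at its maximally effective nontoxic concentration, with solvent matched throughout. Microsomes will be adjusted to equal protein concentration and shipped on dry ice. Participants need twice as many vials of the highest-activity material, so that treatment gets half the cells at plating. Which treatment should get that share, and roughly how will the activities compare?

The reporter ranking points me toward androstanol, provided that greater PXR activation means more CYP3A protein and that each compound stays at an effective concentration long enough to make it. The first is reasonable, and CYP3A should contribute substantially to testosterone 6β-hydroxylation. The second is doubtful, because typical reporter lines metabolize little, whereas I am giving a single dose to primary hepatocytes.

Androstanol is a lipophilic steroid with a free 3-hydroxyl group, well suited to glucuronidation and sulfation, both of which fish liver performs. I don't have its clearance in these cells, but if I guess 5 µL per minute per million cells, at a million cells per millilitre, its half-life is a little over two hours. Less than 3% would remain at 12 hours. Transcription would then subside, leaving most of the incubation for the induced message and some of the protein to decay. Starting at the maximally effective concentration buys only a few half-lives, and 28 °C offers little protection because it is normal for zebrafish enzymes.

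Phenobarbital is metabolized slowly and is usually applied at hundreds of micromolar or more, so it should persist for all 48 hours. A weaker stimulus sustained throughout can yield more enzyme than a strong, brief one. Fish lack CAR and the classic mammalian phenobarbital response, which limits my expectations, but the reporter ranking indicates that it has a route through zebrafish PXR.

The shared cell pool, matched solvent and equal protein concentrations remove the other obvious differences. Microsome preparation should wash out most residual inducer, and shipping should affect all batches similarly.

I therefore expect phenobarbital to give the highest activity, probably a modest increase of up to a few times vehicle, with androstanol lower and possibly close to vehicle. Giving androstanol the large share risks making the most vials of a barely induced material. I would plate half for phenobarbital and a quarter each for the others. Since that choice rests on guessed clearance, I would first confirm the activity order in a small 48-hour hepatocyte pilot.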